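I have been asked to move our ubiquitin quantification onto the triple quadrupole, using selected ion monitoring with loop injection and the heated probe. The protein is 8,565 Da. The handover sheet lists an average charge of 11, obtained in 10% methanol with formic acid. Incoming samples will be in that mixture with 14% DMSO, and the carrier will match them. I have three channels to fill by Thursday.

Copying 10+, 11+ and 12+ would be quick, but those come from a spray without DMSO, and fixed channels would never show me that the envelope had moved. Nor should I aim higher just because DMSO lingers in droplets. Around 5–15% it can take charge off a protein that acid has already unfolded. That happens in the source, so changing the analyser offers no protection.

My first guess is 11 × 0.85–0.9, or 9.4–9.9. The rule rests on little evidence, and other groups see different behaviour, so I need my own spectrum.

1. I will infuse ubiquitin in the 14% mixture at the final flow and probe temperature, scanning the entire envelope.
2. I will take the three consecutive charges with the highest total, checking that they include the tallest peak and that moving one charge either way gains nothing.
3. I will enter each as m/z = 8,565/z + 1.007.
4. I will flush and repeat the DMSO-free standard, since residue in the tubing could shift later spectra.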